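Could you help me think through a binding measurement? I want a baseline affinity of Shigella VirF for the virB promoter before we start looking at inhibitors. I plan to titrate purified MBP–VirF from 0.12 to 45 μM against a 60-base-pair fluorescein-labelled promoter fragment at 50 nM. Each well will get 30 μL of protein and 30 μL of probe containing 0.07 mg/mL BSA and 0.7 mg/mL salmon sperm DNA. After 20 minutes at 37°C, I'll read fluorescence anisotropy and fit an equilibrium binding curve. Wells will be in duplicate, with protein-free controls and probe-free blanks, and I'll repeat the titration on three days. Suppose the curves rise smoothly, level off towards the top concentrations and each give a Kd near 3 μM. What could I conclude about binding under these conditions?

Anisotropy rises when the labelled DNA tumbles more slowly, as it should on binding MBP–VirF. The probe, at 50 nM or less, is far below the 3 μM midpoint, so it cannot appreciably deplete the protein. The titration also spans the transition well: a simple binding curve reaches about 94% saturation at 45 μM, or 88% if that concentration is halved on mixing.

An incubation that ended before equilibrium would make binding look too weak. However, the approach to equilibrium is at least as fast as dissociation. With a Kd of 3 μM and even a slow association constant of roughly 10⁴ M⁻¹ s⁻¹, the off-rate would be 0.03 s⁻¹, giving a half-time of under half a minute. Twenty minutes would be inadequate only with association more than tenfold slower still, or an unusually slow conformational step. Nothing here suggests either.

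The salmon sperm DNA matters more for interpretation. Its final concentration of 0.35 mg/mL is roughly 0.5 mM in base pairs, so even weak nonspecific binding could occupy some protein and raise the midpoint, possibly severalfold. That would matter for an intrinsic affinity, but the carrier is a fixed part of these assay conditions and helps suppress nonspecific binding to the probe.

The supported conclusion is that MBP–VirF binds the virB promoter fragment reproducibly and saturably, with an apparent Kd of about 3 μM at 37°C in this buffer with 0.35 mg/mL competitor DNA. The fit should use final well concentrations after the twofold dilution. The value refers to total fusion protein and does not by itself establish stoichiometry or sequence specificity. It is a suitable baseline for inhibitor work, provided that the carrier concentration and other conditions stay the same.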